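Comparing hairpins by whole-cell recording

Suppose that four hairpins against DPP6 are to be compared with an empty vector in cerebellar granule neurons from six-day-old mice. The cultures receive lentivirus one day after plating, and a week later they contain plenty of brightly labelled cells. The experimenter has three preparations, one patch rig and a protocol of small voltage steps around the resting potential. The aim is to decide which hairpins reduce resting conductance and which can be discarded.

The most important choice is the age of the culture. Bright labelling shows that the vector is expressed, but at 8–10 days in vitro the neurons are still changing electrically. They stabilise at about two weeks, when losing DPP6 changes conductance much more. An early screen may therefore discard a working hairpin. Matching controls by age or dividing by capacitance cannot supply the missing effect.

Plan feeding and spare coverslips for recording on days 14–18 from plating. If cells are scarce, add preparations instead of starting sooner. Confirm that empty-vector cells fire strongly and repetitively without sodium channel blockers, and that their resting potential and input resistance show no trend across days. Then interleave all five conditions and calculate G = ΔI/ΔV for each cell. Effective hairpins may tie near a conductance floor, which should be estimated from the same cultures.

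This schedule rests on one laboratory's qualitative observation, which does not show that rankings change with age. With an unfamiliar protocol, pilot control and knockdown cells near days 10, 14 and 18.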